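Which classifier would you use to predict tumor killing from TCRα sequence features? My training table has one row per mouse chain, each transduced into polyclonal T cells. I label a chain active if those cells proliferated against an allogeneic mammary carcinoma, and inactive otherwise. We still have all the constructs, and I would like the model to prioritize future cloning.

Most people would fit a regularized logistic regression to those labels, but around half the real killers could be labeled inactive, since killing can happen without detectable proliferation. Repair the labels first. Assay proliferation against both the carcinoma and splenocytes of its MHC haplotype, then send chains positive in either to a cytotoxicity test. Assign "active" only for above-control carcinoma killing that spares syngeneic tumor cells. The mislabeling rate is uncertain, so test a sample of double negatives for killing as well, and mark the untested ones as unknown.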